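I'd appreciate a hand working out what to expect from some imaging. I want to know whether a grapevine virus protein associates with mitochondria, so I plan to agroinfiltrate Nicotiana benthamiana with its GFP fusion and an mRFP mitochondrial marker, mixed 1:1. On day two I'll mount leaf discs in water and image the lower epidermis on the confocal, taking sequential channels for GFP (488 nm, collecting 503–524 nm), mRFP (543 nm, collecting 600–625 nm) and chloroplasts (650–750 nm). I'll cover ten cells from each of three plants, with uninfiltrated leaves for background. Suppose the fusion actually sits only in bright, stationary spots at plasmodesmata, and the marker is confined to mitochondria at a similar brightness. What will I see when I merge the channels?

In sequential imaging, each channel is recorded with only its own laser on, so a label has to be both excited by that laser and emitting within that window to appear. Could bright GFP spots leak into the red channel and imitate colocalisation? GFP absorbs almost nothing at 543 nm and emits very little at 600–625 nm. In the other direction, 488 nm excites mRFP weakly, but its red emission lies well beyond 503–524 nm. One label would have to be vastly brighter than the other for these traces to matter, and yours are similar. Chlorophyll emits mainly above 650 nm, so it will stay largely in its own channel.

The merge will therefore show separate green and red spots. The green ones will sit still along the jigsaw-shaped cell walls, sometimes as pairs on either side of a wall. The red mitochondria will be small ovals or short rods, roughly 0.5 to 2 µm long, scattered through the cortical cytoplasm and transvacuolar strands, with many moving between frames. Chloroplasts will appear as larger, distinct bodies.

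Because the vacuole presses the cytoplasm against the wall, a mitochondrion will occasionally pass close to a plasmodesma and produce a yellow edge. In later frames the red spot will usually move on while the green stays put. Across your thirty cells, you should see no consistent overlap, and you would correctly conclude that the fusion shows no detectable mitochondrial association.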